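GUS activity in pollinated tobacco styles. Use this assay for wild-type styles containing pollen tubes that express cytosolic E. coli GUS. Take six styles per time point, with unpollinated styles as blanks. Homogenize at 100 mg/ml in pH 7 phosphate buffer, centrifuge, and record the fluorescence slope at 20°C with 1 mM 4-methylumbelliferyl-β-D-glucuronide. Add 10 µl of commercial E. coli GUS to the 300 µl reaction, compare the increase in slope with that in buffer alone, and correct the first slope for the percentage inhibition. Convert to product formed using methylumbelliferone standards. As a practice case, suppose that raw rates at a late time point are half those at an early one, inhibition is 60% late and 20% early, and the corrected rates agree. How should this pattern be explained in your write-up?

The straightforward explanation is that the extracts contain the same amount of active GUS at both times, and that the late extract inhibits it more strongly. If the uninhibited rate is 100 units, 20% inhibition leaves 80 and 60% inhibition leaves 40. That accounts for the whole twofold drop in raw rate.

The correction assumes that the commercial enzyme responds to inhibitors as the reporter does, so consider whether making GUS in a plant cell could change its sensitivity. This would require a modification that affects much of the enzyme and substantially alters inhibitor binding. The main candidate is N-linked glycosylation, which does impair GUS when it is directed into the endoplasmic reticulum. This reporter is cytosolic, however, and never meets that machinery. It is essentially the same tetramer as the bacterial product, and the two are measured in the same extract, at the same pH, temperature and substrate concentration. The added enzyme is therefore a suitable standard, and the correction stands.

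In the write-up, give the raw rate, percentage inhibition and corrected rate for each time point, with the variation among styles. State that blank-subtracted rates were divided by the fraction of added activity recovered, 0.8 early and 0.4 late, and express the results as methylumbelliferone formed per minute per milligram of style.

Suitable wording would be: "Measured GUS activity fell by half between the early and late time points, while inhibition of added GUS rose from 20% to 60%. Corrected activities were similar, indicating that the apparent decline resulted from greater inhibition by the later style extracts, with no detectable change in the amount of active reporter."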